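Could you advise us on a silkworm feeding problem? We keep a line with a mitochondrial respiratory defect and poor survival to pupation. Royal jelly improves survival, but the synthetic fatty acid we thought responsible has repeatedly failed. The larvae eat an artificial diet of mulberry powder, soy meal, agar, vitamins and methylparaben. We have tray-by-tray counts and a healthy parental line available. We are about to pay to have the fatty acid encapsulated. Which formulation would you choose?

Hold the order until you have tested the diet. Methylparaben, also called nipagin, can harm mitochondria. Together with a mildly toxic synthetic preparation, it could cancel a real benefit. Neither repeatable results nor rescue by royal jelly excludes this. The evidence comes from a single fly mutant, so silkworms need their own test.

1. Check all ingredients for additives, then make fresh diet with and without methylparaben.
2. Divide each into unsupplemented, fatty acid and royal jelly portions, keeping your present doses and mixing procedure.
3. Feed all six diets to both lines, starting with at least five trays of 25 hatchlings per condition. Record spoilage. Even small losses in healthy larvae suggest adverse effects.
4. Within each base diet, subtract unsupplemented survival from supplemented survival. Then subtract the gain with methylparaben from the gain without it, estimating uncertainty across trays.

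A clearly positive difference indicates masking. Equal improvement everywhere means that the preservative is harmful but doesn't explain your discrepancy. If the fatty acid still fails, examine purity, dose and delivery, including encapsulation.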